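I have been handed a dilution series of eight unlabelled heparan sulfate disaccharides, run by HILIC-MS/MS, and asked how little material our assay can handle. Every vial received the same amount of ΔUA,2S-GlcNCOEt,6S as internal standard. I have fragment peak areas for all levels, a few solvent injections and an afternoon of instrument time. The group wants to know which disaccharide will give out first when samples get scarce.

The usual approach is to concentrate on the trisulfated species, which sheds sulfate and forms adducts, but that overlooks the one ingredient that was never diluted. Any background from the spike stays put while the analytes shrink. My first suspect is therefore its closest relative, ΔUA,2S-GlcNAc,6S, which could need around ten times more material than the rest. Evidence for that figure is thin, so I need to test our own lot.

The solvent injections contain no spike and cannot answer this. I will run replicate blanks of internal standard alone, ahead of anything concentrated, and extract all eight analytes' transitions. Then I will halve and double the spike. Background that follows those changes comes from the standard, and I will use the smallest spike that still integrates precisely.

Next I will fit the analyte-to-standard area ratio against amount. With s as that ratio's standard deviation in spiked blanks, the detection limit is about 3.3s/slope and the quantification limit about 10s/slope. Replicate low standards must confirm both. Sulfate loss gets my attention if those blanks are clean.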